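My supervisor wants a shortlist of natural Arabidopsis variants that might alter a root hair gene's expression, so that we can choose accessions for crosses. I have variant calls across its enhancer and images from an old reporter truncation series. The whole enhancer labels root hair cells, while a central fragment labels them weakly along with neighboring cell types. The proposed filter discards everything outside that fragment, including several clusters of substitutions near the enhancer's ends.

I should keep the flank variants on the shortlist. The truncations removed those ends, whereas these accessions carry changed bases at native spacing. Those tests can give opposite answers, with a core active alone yet silent between altered flanks. The spread into neighboring cells adds to my doubt.

Before excluding either end, I will request full-length reporters with each flank and both substituted, compared with matching deletions and the intact enhancer, scoring hair cells and other cells separately. Any effect of the actual variants at the native locus will still need checking.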